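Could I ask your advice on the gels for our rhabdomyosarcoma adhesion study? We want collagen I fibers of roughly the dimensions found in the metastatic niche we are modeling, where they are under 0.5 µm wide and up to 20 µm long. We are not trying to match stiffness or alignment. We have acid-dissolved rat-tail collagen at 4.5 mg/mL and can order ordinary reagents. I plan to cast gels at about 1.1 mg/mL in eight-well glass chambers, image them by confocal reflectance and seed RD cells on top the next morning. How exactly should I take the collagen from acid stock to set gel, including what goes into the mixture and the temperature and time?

The usual recipe, neutralizing on ice and setting at 37 °C, suits acid-extracted collagen at roughly 1 to 3 mg/mL in physiological salt. Your stock and final concentration fit that description, so what matters is whether the resulting fibers are the size you want.

Temperature has a large effect. Warm gelation nucleates many fibrils at once, giving a fine mesh with widths of a few hundred nanometers or less and visible lengths of several to perhaps twenty micrometers. Cooler gelation favors longer, thicker bundles, which would take you away from your target. Dilution also lengthens fibers somewhat, but 1.1 mg/mL should remain suitable at neutral pH. Residual acid would slow assembly and coarsen the mesh, so the base must match your stock's acid content.

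The chambers should cause little trouble, since a small volume on thin glass warms quickly. The gel will be soft, but you are not matching stiffness, and acid-extracted collagen retains the telopeptides that help it set. Because the cells arrive the next day, the mixture needs no medium or serum. Reflectance blurs the thinnest fibers to the optical resolution, so widths will be upper bounds, but a high-aperture objective is adequate for a 0.5 µm ceiling.

Per milliliter, mix on ice 100 µL 10× PBS, 651 µL sterile water and 5 µL 1 M NaOH (assuming stock in 20 mM acetic acid), then gently mix in 244 µL collagen. Confirm pH 7.2–7.6, adjusting as needed. Spread 200 µL per well and immediately incubate at 37 °C, humidified, for one hour. Cover with warm PBS and keep at 37 °C overnight. I am fairly confident most fibers will fall within your range.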